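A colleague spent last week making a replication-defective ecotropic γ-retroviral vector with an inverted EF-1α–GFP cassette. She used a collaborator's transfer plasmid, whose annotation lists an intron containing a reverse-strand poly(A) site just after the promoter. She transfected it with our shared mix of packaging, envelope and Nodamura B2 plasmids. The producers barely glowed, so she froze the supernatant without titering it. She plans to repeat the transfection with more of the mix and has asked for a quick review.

The repeat should omit B2, and the dim producers are no reason to add DNA. This intron cuts the GFP transcript short until splicing removes it from the vector genome, so even well-transfected cells stay nearly dark.

That same termination prevents double-stranded RNA, the problem B2 is there to relieve. The shared mix therefore suits inverted vectors without the insert, but is likely to cost her titer with this one. The effect has had little testing and its mechanism is unsettled, so she should check its size.

I recommend three independent transfections with empty plasmid replacing B2, each alongside one using the old mix. From target wells below 20% GFP-positive, she should multiply the positive fraction by the number seeded and divide by the inoculum in mL. Targets as bright as those given an insert-free vector would indicate efficient splicing.

If yield disappoints without B2, she should examine the backbone for competing splice sites beside the packaging signal. Re-entry of spliced particles into producers would become a suspect with VSV-G.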